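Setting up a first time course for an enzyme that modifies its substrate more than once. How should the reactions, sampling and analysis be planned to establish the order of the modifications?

Follow every species by LC–MS under conditions slow enough to catch the singly modified intermediate, then locate its modification by MS/MS or NMR.

- Start with about 50 µM substrate, 0.5 µM enzyme and excess cofactors, alongside a no-enzyme control.
- Sample at 0, 0.5, 1, 2, 5, 10, 30, 60 and 120 minutes, quenching into cold acetonitrile with internal standard (or acid for proteins), and analyze promptly. Adjust the enzyme concentration, then repeat in triplicate.
- Separate positional isomers and plot each species, remembering that ionization efficiencies differ. Intermediates rise and fall, while later products lag.
- Labile products, such as dihydroxyguanidines, can revert to apparent intermediates, which no-enzyme controls miss. Reanalyze quenched, enzyme-free samples after hours and days at room temperature to see what grows as product disappears.

One singly modified isomer suggests a preferred order, while several suggest branching or breakdown. Confirm by feeding isolated intermediates back to the enzyme. If none appears, try single-turnover conditions with rapid quenching, since intermediates may react quickly or stay bound.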